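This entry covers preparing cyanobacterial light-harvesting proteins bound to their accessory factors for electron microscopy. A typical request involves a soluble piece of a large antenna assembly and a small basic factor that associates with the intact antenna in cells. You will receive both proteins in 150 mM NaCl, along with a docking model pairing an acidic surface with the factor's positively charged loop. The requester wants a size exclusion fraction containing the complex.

The habitual choice, 50 mM NaCl, keeps proteins off the resin but may screen this contact enough to lose the complex. Even 10 mM can be excessive.

1. Dialyze both stocks against the column buffer, 20 mM HEPES, 5 mM NaCl, pH 7.2. This is the decisive step, and even slight stock carryover can undo it.

2. Combine with the factor in twofold molar excess to encourage binding. After five minutes on ice, inspect for precipitate, because aggregation rules out this protocol.

3. Run the mixture and both individual proteins, then identify co-eluting bands by SDS-PAGE. Free factor may adsorb, so its disappearance is uninformative. Tolerate that loss.

4. Wash with high salt to reclaim the factor, then re-equilibrate completely to protect the next sample.

5. Try 10, 20, 50 and 150 mM NaCl, because the starting value has little evidence behind it and your pair may differ.

6. Obtain a native mass spectrum near 5 mM ammonium acetate to check binding and stoichiometry without resin. Low salt promotes spurious association, so do not infer a cellular role from this alone.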